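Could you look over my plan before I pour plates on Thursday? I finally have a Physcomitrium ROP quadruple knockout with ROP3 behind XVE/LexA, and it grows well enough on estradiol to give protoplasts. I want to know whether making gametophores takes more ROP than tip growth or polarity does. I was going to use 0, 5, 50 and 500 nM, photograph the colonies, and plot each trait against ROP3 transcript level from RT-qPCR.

Those plates could wrongly suggest that all three traits need the same amount of ROP. Rescue can be complete before 1 nM, and neighbouring stages can be just twofold apart.

Pour 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, with a ninth plate at 1 µM. Lines vary widely, so withhold any verdict of plateau or failure until you have seen that last plate. Should it raise expression or improve rescue, explore 1 nM to 1 µM next. The low range is based on just one ROP2 construct, so shift it in doublings if needed.

Transfer protoplasts after two days of regeneration, alongside wild type, and make sure the untreated mutant reverts. Assess shape, subapical cell length and caulonemata after five days. Continue the same doses without ammonium and assess gametophores at week four.

Plot traits against dose and report their order, because transcripts may be barely detectable where the plants change most. Use qPCR to compare ROP3 with all four wild-type ROPs combined, a total it may never reach.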